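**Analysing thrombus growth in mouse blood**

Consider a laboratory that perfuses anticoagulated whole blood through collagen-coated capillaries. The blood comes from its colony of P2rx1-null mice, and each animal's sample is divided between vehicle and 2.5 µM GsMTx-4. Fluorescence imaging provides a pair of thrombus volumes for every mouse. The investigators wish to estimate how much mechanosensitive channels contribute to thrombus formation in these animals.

Such paired volumes arise as platelets accumulate on collagen, and their difference reflects everything the peptide inhibits. In normal blood, this includes P2X1, which supports thrombus growth and loses about 40% of its calcium response at this dose. Avoiding an overestimate then requires 1 µM NF449 in both samples. These mice, however, lack the gene for P2X1, so the ordinary comparison is appropriate. Calculate 100 × (1 − treated volume/vehicle volume) for each animal, and report it as the GsMTx-4-sensitive percentage in this strain.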